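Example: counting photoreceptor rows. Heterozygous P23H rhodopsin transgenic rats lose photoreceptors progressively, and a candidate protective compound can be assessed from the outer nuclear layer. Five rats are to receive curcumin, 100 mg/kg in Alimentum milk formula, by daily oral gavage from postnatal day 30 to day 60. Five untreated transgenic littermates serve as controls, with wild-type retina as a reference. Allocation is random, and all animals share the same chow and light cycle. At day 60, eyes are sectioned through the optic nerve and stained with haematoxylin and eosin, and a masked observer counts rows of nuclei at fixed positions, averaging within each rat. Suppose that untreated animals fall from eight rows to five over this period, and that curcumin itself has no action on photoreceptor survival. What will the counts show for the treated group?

Only the treated rats receive formula and daily handling, so we should ask whether either could preserve photoreceptors. To change the result, it would have to save roughly a whole row, a third of the expected loss. A gavage of around a millilitre supplies only a few percent of daily calories to rats already eating complete chow, and its small amounts of vitamin A and fatty acids are unlikely to slow a degeneration driven by misfolded rhodopsin. Brief handling is no more likely to do so. With curcumin inactive, the treated group should show about five rows at day 60, matching untreated littermates within normal variation and well below wild type.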